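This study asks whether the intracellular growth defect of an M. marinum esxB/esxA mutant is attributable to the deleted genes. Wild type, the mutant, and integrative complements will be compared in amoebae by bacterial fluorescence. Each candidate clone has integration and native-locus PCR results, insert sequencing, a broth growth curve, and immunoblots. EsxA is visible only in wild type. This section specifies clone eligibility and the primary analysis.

Band intensity will play no part in eligibility. Growth appears to require less EsxA than a blot may detect, so demanding a band could exclude working controls. Clones will be excluded only for incorrect integration, insert mutations, an intact native locus, or poor broth growth. Three eligible clones will be named before infection, and all will be reported.

Our provisional expectation is growth near wild type. Because supporting evidence is limited, each clone will be tested alongside both reference strains in at least three independent experiments, with similar starting loads, for 72 hours at 25°C.

The primary outcome will be (complement − mutant)/(wild type − mutant), calculated from fold change in fluorescence at 72 hours. Uncertainty will be estimated between experiments. Complementation will be accepted when this value is reproducibly above zero and approaches one. Failure will prompt thin-layer chromatography for the envelope lipid PDIM.

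Expression will be reported separately, using long exposures for both proteins and a wild-type dilution series. Restored growth will not be interpreted as evidence of normal secretion.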